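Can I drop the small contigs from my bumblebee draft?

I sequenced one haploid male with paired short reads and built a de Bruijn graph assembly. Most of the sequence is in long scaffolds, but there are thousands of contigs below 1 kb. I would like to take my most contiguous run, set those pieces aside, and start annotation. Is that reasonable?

Taking the most contiguous run and filtering it is standard, though filtering can conceal a failed assembly. That happens in diploids with roughly 1% heterozygosity or more, where alleles can separate into redundant fragments, inflating length while real sequence goes missing.

Your male is haploid, so he has no second allele to assemble separately. The small contigs more likely reflect repeats, thin coverage, or contaminants. Go ahead with your cutoff, run the ordinary completeness and contamination checks, and annotate. Keep the discarded pieces in case a gene you need lies among them.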